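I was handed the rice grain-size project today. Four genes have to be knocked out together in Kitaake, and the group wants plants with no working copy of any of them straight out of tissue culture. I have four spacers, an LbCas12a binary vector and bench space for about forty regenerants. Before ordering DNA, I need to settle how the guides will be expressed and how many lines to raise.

My first thought is one short repeat-spacer array, since Cas12a cuts out its own guides. But I need eight alleles hit in one plant. In stable rice lines, a compact array with ribozymes only at its ends may manage that in just a minority, even from its own ubiquitin promoter.

So I need two things together. Every guide becomes a hammerhead-crRNA-HDV unit, and the four units, joined by Golden Gate, get a maize ubiquitin Pol II cassette separate from the strong Pol II cassette driving LbCas12a. Putting those same units on the nuclease transcript would cost me complete knockouts. The reason is unsettled, so I shouldn't reason from individual parts.

I'll call each site wild type, monoallelic, biallelic or chimeric, backing up digests with amplicon sequencing. If f is the fraction biallelic at all four, ln(0.05)/ln(1-f) lines give me a 95% chance of at least one.

This preference rests on few guide sets, with callus at 32 °C, and other labs' results are mixed. I'll measure f on at least 30 independent lines before reusing the design.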